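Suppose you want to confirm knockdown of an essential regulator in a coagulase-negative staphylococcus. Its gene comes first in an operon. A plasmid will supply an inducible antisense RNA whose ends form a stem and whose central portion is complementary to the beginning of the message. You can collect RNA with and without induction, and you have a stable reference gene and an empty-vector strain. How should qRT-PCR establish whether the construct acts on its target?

A Ct value arises when one short stretch of RNA is copied into cDNA and amplified to a threshold. It therefore reflects the copyable amount of that stretch alone.

With doubling at each cycle, that amount is proportional to 2^(−Ct). Normalizing gives ΔCt = target Ct − reference Ct. Comparing cultures gives ΔΔCt = induced ΔCt − uninduced ΔCt, and the remaining signal is f = 2^(−ΔΔCt).

Nothing requires f to be equal along a message. For Staphylococcus epidermidis yycF, this kind of antisense can bring f to around 0.01 at the binding site while it stays near 1 downstream. The message may be severed, leaving a durable tail, or it may remain whole while antisense hinders both translation and the assay. The pattern is not uniform across laboratories, so measure both positions in your strain.

Primer placement follows. Two downstream primers can miss the response, while two inside the target also amplify the antisense and its plasmid. One inside and one wholly outside capture the local drop, and the construct, lacking the outer site, cannot amplify exponentially. Verify that plasmid alone yields nothing and that inducer does not shift the empty-vector signal.

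Because f depends on position, report it separately for this pair, a downstream pair and each later operon gene. Because it can rebound within hours, sample twice, say at 6 and 12 hours.

Finally, independent samples should add. Equal amounts of induced and uninduced RNA, combined before reverse transcription, should read (1 + f)/2 relative to uninduced RNA. Test all three at both positions. A large shortfall in the mixture indicates interference that can overstate knockdown. In that event, or if neither position falls, use protein or activity, since translation can stop without RNA loss.

Take the boundary-spanning pair as your primary readout, and rely on downstream primers alone only after both have fallen alike.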